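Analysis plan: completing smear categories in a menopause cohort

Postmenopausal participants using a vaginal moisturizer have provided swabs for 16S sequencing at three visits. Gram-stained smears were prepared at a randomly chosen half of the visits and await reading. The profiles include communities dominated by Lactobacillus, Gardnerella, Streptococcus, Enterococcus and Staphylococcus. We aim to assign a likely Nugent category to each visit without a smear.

We will base predictions on our own paired visits, tabulating blinded smear scores for each community subtype and counting both women and samples. Adding morphotype points from reads would label Enterococcus and Staphylococcus communities intermediate because they lack lactobacilli, whereas in reproductive-age women they most often score 0–3. That expectation rests on rare subtypes and must be verified after menopause.

To define subtypes, we will harmonize taxon names with VALENCIA and select the centroid maximizing θ = Σpq / (Σp² + Σq² − Σpq), with p denoting sample proportions and q centroid proportions. Weak or nearly tied assignments will be reviewed. Subtypes IV-C0 through IV-C4 will remain separate.

Each visit without a smear will receive its subtype's most frequent category: 0–3, 4–6 or 7–10. Predictions supported by few women will be marked provisional. Discordant slides will be reread with separate rod and coccus counts, and pH will serve only as corroboration. We will not interpret a low category as proof of Lactobacillus dominance or health.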